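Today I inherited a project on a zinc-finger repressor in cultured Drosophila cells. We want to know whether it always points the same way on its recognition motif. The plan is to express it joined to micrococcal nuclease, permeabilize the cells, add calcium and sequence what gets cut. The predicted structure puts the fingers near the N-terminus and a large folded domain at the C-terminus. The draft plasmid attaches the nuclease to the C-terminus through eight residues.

That folded domain lies between the fingers and the attachment point, and it could hold the nuclease off the DNA. With only eight residues to bridge the gap, I might get a blank map from a repressor that binds perfectly well. Nor would so short a tether guarantee tighter cuts.

I'll redraw the plasmid with a largely hydrophilic spacer of roughly 33 residues, most of it 3×FLAG. I'll also build an N-terminal fusion, because the end beside the fingers looks like my best chance of one-sided cleavage. Cuts on both sides would leave the question open.

The sample that counts is the one stopped about 30 seconds after calcium. I'll call sites there, line up strong motifs (p < 0.001) by strand, and compare left and right after subtracting free nuclear MNase scaled the same way. Anything appearing late without a good motif needs a separate binding assay.

These defaults come from a little yeast work, and the reach explanation is unproven. I should check expression and cutting at known fly targets first.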